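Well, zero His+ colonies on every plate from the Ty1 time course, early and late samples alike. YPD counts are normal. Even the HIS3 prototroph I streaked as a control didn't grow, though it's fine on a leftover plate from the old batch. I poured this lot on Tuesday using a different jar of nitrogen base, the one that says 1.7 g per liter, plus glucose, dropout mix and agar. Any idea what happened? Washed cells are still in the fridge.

You almost certainly left out the ammonium sulfate. Nitrogen base used at 1.7 g per liter contains none, whereas the 6.7 g version includes it. Your control shows that the plates failed, so the zeros say nothing about transposition.

Repour with 1.7 g nitrogen base, 5 g ammonium sulfate, 20 g glucose and 20 g agar per liter, plus your usual histidine dropout mix. Dropout amino acids often support some growth by themselves, so with completely blank plates, also check the label for other omissions. Streak the HIS3 control and a His− strain on the new batch. If the control still fails, borrow proven nitrogen base and dropout mix.

Your washed cells should be fine for several days in the fridge, with little further transposition, so replate as soon as the plates are dry and hold some back. Plate them directly, since regrowing them first can lower the His+ fraction. Redo the YPD counts at the same time, because viability may have dropped unevenly across the time course. If those counts are close to the originals, you've most likely saved the experiment. Repeat any time points that have lost much viability.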